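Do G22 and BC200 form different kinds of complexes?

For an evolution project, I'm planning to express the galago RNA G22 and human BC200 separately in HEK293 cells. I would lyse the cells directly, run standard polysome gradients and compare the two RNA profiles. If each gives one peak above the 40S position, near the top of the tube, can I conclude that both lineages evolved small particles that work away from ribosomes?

A gradient profile records where an RNA ends up after extraction and hours of spinning, which can differ from the company it keeps in cells. Unfixed BC200 gives just the light peak you describe despite associating with ribosome-containing complexes. Two matching peaks therefore wouldn't support your conclusion. G22 may or may not behave that way, so give it its own test.

Expose cells expressing each RNA to 0, 0.5, 1 and 2% formaldehyde for 10 minutes, stop with 100 mM glycine, and sonicate in lysis buffer. Digest the gradient fractions with proteinase K before extracting RNA. Expect BC200 to move increasingly into subunit and polysome fractions on the way to 2%, a much stronger treatment than most protocols use.

Plot the proportion at 40S and beyond against dose, together with lysis yield and an unrelated cytoplasmic small RNA expressed at a similar level. Back off if that control moves equally. Compare your RNAs at one shared dose, the lowest that lyses well and brings any selective shift near its maximum, and live with the broader peaks.

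Base the evolutionary argument on that comigration plus unfixed aptamer pull-downs of both RNAs, blotted for ribosomal proteins beside an aptamer-only sample.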